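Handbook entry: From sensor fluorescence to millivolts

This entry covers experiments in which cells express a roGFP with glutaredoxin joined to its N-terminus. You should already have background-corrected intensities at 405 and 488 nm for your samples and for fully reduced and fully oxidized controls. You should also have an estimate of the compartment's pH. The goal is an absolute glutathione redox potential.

1. **Identify the whole construct.** Although glutaredoxin is a catalyst, tethering it changes the protein and can lower the midpoint by about 5–13 mV.
2. **Assign that construct's midpoint, E°′.** Take −290 mV for GRX1-roGFP2, because the conventional −280 mV biases results about 10 mV toward oxidation. Take −243 mV for GRX1-roGFP2-iL, whose smaller shift is uncertain.
3. **Verify it when possible, since supporting data are few.** Titrate free and fused proteins together for 2–3 hours in degassed pH 7.0 redox buffers. Use the DTT couple (−323 mV) for roGFP2 or the lipoate couple (−290 mV) for roGFP2-iL. Other linkers, partners or orientations need their own titrations.
4. **Find the oxidized fraction, which determines the potential.** OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where R is the 405/488 ratio and k is oxidized over reduced intensity at 488 nm. Only about 0.1–0.9 is dependable.
5. **Calculate the potential at 25 °C.** E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). Quote the midpoint and pH so that others can recalculate it.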